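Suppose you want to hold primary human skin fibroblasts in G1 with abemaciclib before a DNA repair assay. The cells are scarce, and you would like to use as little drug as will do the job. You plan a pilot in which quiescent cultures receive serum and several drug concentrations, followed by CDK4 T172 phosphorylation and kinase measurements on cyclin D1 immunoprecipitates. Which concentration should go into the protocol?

Two pull-downs of CDK4 from one lysate can give opposite verdicts on a drug. In HCT116 K7AS cells restimulated for 5 hours with 250 nM palbociclib, T172 phosphorylation and activity fall in p21 pull-downs but persist in cyclin D1 pull-downs. This happens reliably, though the evidence consists of blots without densitometry. It cannot be assumed or excluded for abemaciclib in fibroblasts, so make the pilot test it.

1. Prepare starved, serum-plus-vehicle and serum-plus-drug cultures. The starved culture shows whether stimulation worked.
2. Add a culture with 20 µM roscovitine throughout stimulation as a positive control. It should remove T172 phosphorylation from cyclin-bound CDK4, as it does in HCT116. It fails alone in p21-null HCT116 and in CHO cells overexpressing cyclin D3-CDK4 with little p21, so failure here need not mean a faulty assay.
3. Harvest first at 5 hours, in cold non-denaturing buffer with phosphatase inhibitors. Fibroblasts may need longer to respond to serum.
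4. Blot some lysate for pRb phospho-T826 and total pRb, because this is the readout that sets the dose. Its record even with palbociclib is sketchy, so require that serum raises it and drug lowers it relative to vehicle.
5. Split the remainder between cyclin D1 and p21 pull-downs, and measure T172 phosphorylation and pRb-kinase activity in each. The p21 sample can reveal a decrease that cyclin D1 misses, although other treatments cause that decrease too.
6. Record the two pools separately and compare them with the lysate. If phospho-pRb stays high, revisit dose and timing first. If it falls along with activity in both pull-downs, the divergence does not apply to your conditions.
7. If phospho-pRb falls while cyclin D1-associated activity persists, do not add more drug on that account. Adopt the lowest concentration that clearly suppresses phospho-pRb, and confirm G1 arrest at that concentration before the repair assay.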